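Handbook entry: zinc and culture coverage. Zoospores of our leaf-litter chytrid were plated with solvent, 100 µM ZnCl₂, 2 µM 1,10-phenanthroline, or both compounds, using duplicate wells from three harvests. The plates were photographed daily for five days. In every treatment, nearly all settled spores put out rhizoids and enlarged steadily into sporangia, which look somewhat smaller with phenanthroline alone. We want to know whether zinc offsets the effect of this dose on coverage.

Analyze the day 5 photographs directly. Coverage can mislead when a chelator stops development, because living but arrested spores occupy about as little space as dead ones. Such plates need roughly four more days in plain medium and a second measurement. Here, nearly all spores are developing in every treatment, so there is no sizable arrested population for a medium change to reveal.

1. Check that the day 5 photographs share the same magnification and illumination, since differences in either can change the measured area.
2. Apply one thresholding rule to all images and inspect the outlines. Exclude any precipitate, which would otherwise count as growth.
3. Divide the area covered by cells by the total area imaged in each well. Keep one value per well, because fields within a well are not independent.
4. Compare zinc alone with solvent. This shows whether zinc helps or harms growth when no chelator is present.
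5. Compare phenanthroline alone with solvent to establish how much inhibition there is to offset.
6. Subtract the phenanthroline-only area fraction from that of the combined treatment. Inspect this difference in each harvest so that one unusual batch does not drive the conclusion.
7. Test the difference with a beta mixed model containing zinc, chelator and their interaction, with harvest as a random effect. The beta distribution suits proportions, and the random effect accounts for wells sharing a harvest. Correct for multiple comparisons if you test several contrasts.
8. Report the difference with its confidence interval, so readers can judge its size. A clearly positive value means that zinc supports growth at this chelator dose.

Limit the conclusion to growth. Zinc may simply bind phenanthroline in the medium, so a benefit does not identify a cellular target.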